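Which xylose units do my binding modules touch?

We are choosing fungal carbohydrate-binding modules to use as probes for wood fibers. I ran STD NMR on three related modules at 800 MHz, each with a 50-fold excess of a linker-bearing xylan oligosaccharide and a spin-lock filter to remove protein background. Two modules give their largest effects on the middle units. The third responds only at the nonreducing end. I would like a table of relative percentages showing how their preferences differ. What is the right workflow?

Hold off on the table until you have inspected the ligand's line shapes. A unit in the binding site can broaden so badly that its STD disappears. Scaling the remaining signals would then make an internal binder look like an end binder.

In fast exchange, the extra width is roughly pΔω²/(πk), with p the bound ligand fraction, Δω the shift on binding in radians per second, and k the exchange rate. Because the shift is squared, aromatic stacking at high field can erase signals despite a 50-fold excess.

Treat each module separately.

1. Record the oligosaccharide alone, matching buffer, temperature and field. Label signals that are already broad, perhaps near the linker, as undetermined.
2. Overlay that spectrum with the mixture's off-resonance spectrum. This is the step that matters most. Check every assigned signal's width and height before selecting protons to integrate. Include an unfiltered spectrum, since your spin lock further suppresses broad lines.
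3. Where there is no marked selective broadening, compute (I_off − I_on)/I_off and set the strongest proton to 100%. Initial build-up slopes reduce longitudinal relaxation bias, but cannot restore missing peaks.
4. Where particular protons broaden severely only with protein, calculate no percentages for that module. Label them "probably involved, STD unmeasurable", and use another symbol for surviving protons with clear STD.
5. Interpret both symbols together. Broadened middle units and a responding end probably both participate, perhaps through different binding registers. Reserve "no contact detected" for sharp residues without STD.
6. Tabulate percentages only for modules that passed the overlay check, and compare the others in words.

This interpretation rests on limited direct evidence, so test it. More ligand or a competitor should sharpen the affected lines, and changing temperature or field probes exchange. If all lines broaden alike, investigate shimming, viscosity or aggregation. Broadening alone measures neither distance nor affinity.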